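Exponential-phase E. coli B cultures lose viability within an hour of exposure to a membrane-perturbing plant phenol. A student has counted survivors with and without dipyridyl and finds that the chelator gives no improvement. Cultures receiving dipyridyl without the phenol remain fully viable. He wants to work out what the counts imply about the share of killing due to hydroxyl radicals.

Survivor counts arise from all injuries combined, so the change in log killing equals harm added by dipyridyl minus damage prevented. Zero change does not reveal either term. Although harmless alone, dipyridyl can intensify a membrane-active compound's radical signal, DNA damage and lethality. This varies between compounds and needs checking.

It follows that suppression must be measured separately. Compare hydroxyphenyl fluorescein signals in solvent and phenol cultures, each with and without chelator. Unless the co-treated signal falls, absent rescue is inconclusive. Cross-check anaerobically without chelator, where undiminished killing shows reactive oxygen is unnecessary.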